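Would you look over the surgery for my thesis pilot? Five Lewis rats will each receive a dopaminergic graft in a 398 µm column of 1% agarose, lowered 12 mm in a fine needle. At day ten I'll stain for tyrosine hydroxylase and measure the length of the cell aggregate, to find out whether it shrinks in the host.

Aggregate length reflects surgery as well as biology. Open needles occasionally compress these grafts in rat brain, even with gentle release, which would mimic shrinkage. Sheathed grafts arrive without visible compaction. Both observations come from limited qualitative histology, with no head-to-head comparison.

Heat-seal one end of 2 cm of Isoplast 2510 tubing, trim the seal to 0.5 mm, and nick it lengthwise three times. In all five rats, lower the loaded needle inside this sheath, fix it at depth, pull the sheath up to open it, and withdraw both over a stationary plunger.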